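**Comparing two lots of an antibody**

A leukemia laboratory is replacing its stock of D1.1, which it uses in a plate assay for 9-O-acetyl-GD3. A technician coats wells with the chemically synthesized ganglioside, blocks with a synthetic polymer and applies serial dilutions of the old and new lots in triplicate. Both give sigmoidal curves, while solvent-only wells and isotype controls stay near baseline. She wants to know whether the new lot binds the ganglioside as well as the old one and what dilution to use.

The curves can be compared directly as measures of binding to the ganglioside. Interpretation becomes harder when D1.1 is applied to leukemia cells or their lysates, because it also recognizes proteins there, including a band attributed to sialylated nucleolin. These wells contain a synthetic lipid and a polymer blocker. No cellular glycoprotein is present, so an ordinary titration analysis is appropriate.

First, inspect the triplicates for pipetting errors and confirm that the absorbances fall within the reader's linear range. Compare lots run on the same plate, so that they share the same coating and development time.

Second, subtract the mean of the solvent-only wells from the readings at the corresponding antibody dilution. Convert dilutions to concentrations if the stock concentrations are known.

Third, fit each lot to a four-parameter logistic curve:

signal = bottom + (top − bottom) / [1 + (EC50 / c)^h]

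Here c is the antibody concentration, EC50 is the concentration giving a half-maximal response, and h describes the slope. The dilutions should cover both plateaus, or the midpoint will be poorly defined.

Fourth, check that the slopes and plateaus are similar. If they are, calculate the relative potency of the new lot as the old EC50 divided by the new EC50. A value near one indicates equivalent performance, whereas a value of one half means that about twice as much new antibody is needed. Curves with different shapes cannot be summarized by one ratio.

Fifth, repeat the titration on a freshly coated plate, keeping buffers near neutral because alkali removes the O-acetyl group. Judge the potency against the laboratory's existing acceptance limits.

Finally, divide the old working concentration by the relative potency to obtain the new one, and record the corresponding dilution with the lot number. If the limits are met, the technician can release the lot for this assay.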